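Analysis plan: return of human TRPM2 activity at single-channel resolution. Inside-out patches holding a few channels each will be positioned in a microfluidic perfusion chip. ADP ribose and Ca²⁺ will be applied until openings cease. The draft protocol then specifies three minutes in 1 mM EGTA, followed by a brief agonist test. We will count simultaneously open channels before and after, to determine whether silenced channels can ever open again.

We will add a wash of 10 mM CDTA at pH 7.1, without Mg²⁺ or ADP ribose, to reach calculated low picomolar Ca²⁺. Inactivated human TRPM2 appears to trap Ca²⁺ even at the roughly 1 nM left by EGTA, so silence after EGTA will not be scored as irreversible.

Each patch will receive EGTA and then CDTA for equal times, each followed by a 1–2 s test. The primary outcome is the fraction of channels reopening after each wash. We expect partial recovery at most. Reopening only after CDTA would support trapping, although CDTA might also strip structural metals.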